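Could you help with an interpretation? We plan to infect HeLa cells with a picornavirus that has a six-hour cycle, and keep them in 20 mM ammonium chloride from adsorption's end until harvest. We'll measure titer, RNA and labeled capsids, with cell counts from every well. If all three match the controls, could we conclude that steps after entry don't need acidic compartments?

Unequal cell numbers needn't worry you, as you are counting every well.

My concern is that all three readouts follow one long exposure. Living systems can stop responding to an inhibitor that is still there. In zebrafish larvae given a kinase blocker for days, the kinase's target can become phosphorylated again, possibly through feedback.

Your cells will have spent hours in drug before most virus is made, so all three measurements could understate its sensitivity together. You could say only that final yield was unchanged under that schedule.

For at least one picornavirus, a dose that leaves yield normal when present throughout sharply lowers titer, RNA and capsids when first added mid-cycle. Cells may compensate, or the sudden pH shift may itself do harm.

So vary the starting time. Try separate cultures treated after adsorption and at two, three, four and five hours, adjusted to bracket your own exponential rise. Match medium changes and harvest together. Call acidification dispensable only if those additions also do nothing while vesicles are verifiably neutralized.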